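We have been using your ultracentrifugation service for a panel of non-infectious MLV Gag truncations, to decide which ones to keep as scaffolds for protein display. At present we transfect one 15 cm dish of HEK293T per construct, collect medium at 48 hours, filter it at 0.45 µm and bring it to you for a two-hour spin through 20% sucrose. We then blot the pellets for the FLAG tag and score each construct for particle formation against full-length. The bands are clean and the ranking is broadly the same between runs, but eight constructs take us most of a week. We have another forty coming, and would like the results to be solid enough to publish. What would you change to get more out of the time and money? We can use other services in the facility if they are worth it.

I'd move the screen to six-well plates and a benchtop spin, add cell lysates, and spend the savings on electron microscopy. Your ranking is reproducible, but a pellet band alone cannot separate release from expression, or particles from vesicles and aggregates. HIV-1 Gag missing part of capsid can pellet well without forming VLPs, probably on shed membrane. Whether your MLV truncations do this needs imaging.

- Start by repeating your existing eight at small scale. Clear and filter 2 mL of medium, layer 1 mL over 200 µL of 20% sucrose, and spin at about 20,000 g for two hours at 4°C. If the ranking holds, you can process 24 samples per spin.
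- Quantify FLAG in pellets and matching lysates with fluorescent westerns in the linear range. Report the pellet-to-lysate ratio relative to full-length as "release of pelletable Gag", alongside yield. Dot blots are quicker for replicates once you know each construct gives one clean band.
- Run three independent transfections, with full-length, mock and a nonmyristoylated G2A control in every batch. Blot representative pellets for calnexin to check for debris.
- Book thin-section electron microscopy of producer cells, fixed at 48 hours, for every construct you would keep or publish as forming particles, alongside full-length and mock. Start with your current leaders. Look for spherical buds and shells about 100 nm across. Broad, dense membrane patches alone suggest failed assembly.
- Bring the best five or six that pass for ultracentrifugation at your present scale, followed by an iodixanol gradient. Look for a compact FLAG peak like that of full-length. Protection from proteinase K, lost with Triton, shows that the protein is enclosed in membrane, but Gag-laden vesicles could pass both this and the G2A test.
- Image those peaks too, and the pellet of any strong releaser whose sections show no particles. Negative stain is adequate for triage, while cryo-EM of the final two or three can show the Gag layer that distinguishes a VLP from a vesicle.
- Use nanoparticle tracking only on purified finalists, with a mock preparation alongside, because it also counts vesicles. I'd skip mass spectrometry unless unexplained bands appear.

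If weak constructs fall below detection at small scale, precipitate a larger volume with PEG overnight or ultracentrifuge just those. Allow roughly four to six weeks for the replicated screen once the plasmids are ready. Before choosing winners, test the finalists carrying a real display protein, since the fusion can change which scaffold works best.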